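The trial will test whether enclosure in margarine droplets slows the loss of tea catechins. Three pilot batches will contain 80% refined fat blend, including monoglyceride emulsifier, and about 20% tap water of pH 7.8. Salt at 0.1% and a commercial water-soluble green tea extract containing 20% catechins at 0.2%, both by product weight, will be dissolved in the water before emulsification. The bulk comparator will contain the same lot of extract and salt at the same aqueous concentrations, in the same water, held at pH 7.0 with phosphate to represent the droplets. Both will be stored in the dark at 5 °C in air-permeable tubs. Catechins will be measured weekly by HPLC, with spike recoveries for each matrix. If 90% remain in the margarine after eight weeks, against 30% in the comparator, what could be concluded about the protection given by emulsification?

A gap of 90% against 30% is too large for me to blame on HPLC scatter. Poor extraction from fat would make the margarine look worse, and the spike recoveries check that anyway. Light and temperature are shared. So I believe the difference, which for first-order loss means about an elevenfold difference in rate.

Could the fat be keeping oxygen out? Oxygen dissolves better in oil than in water, and eight weeks allows diffusion over centimetres, so I can't assume the droplets are sealed off. They might protect in other ways, but to see that I need the water inside them to match the comparator.

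The extract is 0.2% of the product, all dissolved in a fifth of its weight. That makes 10 grams per litre, including about 5 millimolar catechins and 8 grams of other material, which in tea extracts usually includes organic acids. Tap water typically has only one to a few millimolar bicarbonate to resist them. Its starting pH of 7.8 therefore says little about the droplets, which could well sit between 5 and 6. Neither the salt nor the refined fat would pull them back, while phosphate holds the comparator at 7.0.

That matters because catechins oxidise much more readily as their phenolic groups lose protons, and the ionised fraction falls about tenfold per pH unit below neutrality. Droplets a unit or so more acidic could give the entire elevenfold slowing. The same solution might then keep 90% of its catechins without ever being emulsified. I can't be sure of its pH without knowing the water's alkalinity and the extract's composition, but I think a substantial mismatch is likely.

I would conclude only that catechins last longer in this margarine than in pH 7.0 buffer, leaving protection by emulsification unproven. Before starting, I would replace the comparator with a portion of the actual unbuffered aqueous phase, and check during storage that its pH matches that of water separated from the margarine.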